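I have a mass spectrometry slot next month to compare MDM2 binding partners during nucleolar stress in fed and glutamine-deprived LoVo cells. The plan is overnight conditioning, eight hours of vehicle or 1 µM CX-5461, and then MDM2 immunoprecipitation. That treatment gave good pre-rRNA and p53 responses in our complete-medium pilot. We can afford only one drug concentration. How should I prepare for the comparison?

The concentration matters most, and your pilot validates it only for fed cells. In deprived cells, 1 µM may leave pre-rRNA undepleted and p53 at baseline, even though uL5 and uL18 production continues. Missing MDM2 partners would then look like a binding defect when the drug had simply produced no stress.

Provisionally plan on 10 µM in both media, and settle the choice with a small plate experiment. After 16 hours with or without 4 mM glutamine, give vehicle, 1, 3 or 10 µM for eight hours. Blot for p53 and quantify pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, dividing by the vehicle value for that medium. Scale up the lowest dose that moves both readouts in both media. Rescue at 10 µM rests on limited colorectal culture evidence, so this check is worth the time.

CX-5461 also acts on topoisomerase II. Before attributing binding changes to nucleolar stress, measure γH2AX, test whether uL5/uL18 knockdown removes the p53 response, and compare independently titrated BMH-21.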